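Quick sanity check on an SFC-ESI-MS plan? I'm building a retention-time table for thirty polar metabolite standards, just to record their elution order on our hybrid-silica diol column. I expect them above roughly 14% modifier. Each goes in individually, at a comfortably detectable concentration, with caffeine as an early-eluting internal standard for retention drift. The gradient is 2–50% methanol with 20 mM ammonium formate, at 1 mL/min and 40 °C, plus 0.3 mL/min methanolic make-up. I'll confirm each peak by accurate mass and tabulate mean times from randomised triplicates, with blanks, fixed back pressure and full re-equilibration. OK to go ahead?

At 40 °C, a carbon dioxide and methanol mixture will become subcritical as the modifier rises, probably over much of the range where you expect your metabolites. That does no harm at ordinary SFC back pressures, where the fluid stays a single phase and retention changes smoothly. Fixed back pressure and full re-equilibration give each injection the same conditions, and the methanolic make-up helps keep analytes dissolved as the carbon dioxide expands.

Ammonium formate and salt clusters can suppress ionisation or alter adduct patterns in parts of the gradient. That would matter for quantification or trace detection, but you need only the position of a comfortably detectable peak. Misassignment would be a more serious way to get a reproducible but wrong table. Injecting the standards individually removes confusion between isomers or with another standard's in-source fragments, and accurate mass and blanks cover background and carryover.

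Caffeine is an imperfect drift marker, since it elutes early and could remain steady while changes in the column surface move the more polar compounds. However, you are also measuring every metabolite three times in random order, so such drift would appear in its own replicate times and would not systematically favour one compound. Some strongly polar standards may tail or fail to elute by 50% methanol, but that would be evident in their individual runs and would not quietly corrupt the rest of the order. Likewise, pairs closer than their replicate scatter will simply show up as ties. Nothing depends on your 14% estimate being right, because the gradient starts at 2%.

The table is meant to describe elution order on this column under this method, and the design measures that directly. Yes, run it as written.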